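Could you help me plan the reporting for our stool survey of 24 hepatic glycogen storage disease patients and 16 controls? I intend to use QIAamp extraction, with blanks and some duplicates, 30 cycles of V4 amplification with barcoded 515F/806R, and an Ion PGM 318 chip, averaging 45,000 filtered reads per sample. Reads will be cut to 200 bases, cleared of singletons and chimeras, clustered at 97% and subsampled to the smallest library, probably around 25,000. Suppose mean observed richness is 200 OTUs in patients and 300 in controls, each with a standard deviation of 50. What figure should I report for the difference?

The obvious reading is that patients average 100 fewer OTUs, a third below controls. The standard error is 50 × √(1/24 + 1/16), or about 16.

Shallow sequencing could undo that if much of each community went unseen. However, at 25,000 reads, an organism making up just 0.02% of the amplicons yields five reads on average and is detected about 99% of the time. Only the rare tail is missed, and both groups are subsampled to the same depth.

The straightforward figure holds. Report **100 fewer observed OTUs in patients (95% confidence interval about 67 to 133; p < 0.001)**, stating the 97% clustering threshold and subsampling depth.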